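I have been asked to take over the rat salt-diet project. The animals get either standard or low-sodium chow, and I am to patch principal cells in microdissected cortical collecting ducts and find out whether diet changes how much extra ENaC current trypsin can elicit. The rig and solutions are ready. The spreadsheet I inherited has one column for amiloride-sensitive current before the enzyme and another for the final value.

That final value worries me. In mouse tubules, 20 µg/ml trypsin produces a maximum after roughly 3–5 minutes, followed by a decline, and collecting duct currents creep upward even untreated. If rats behave similarly, waiting would lose real activation while accumulating drift. Diet might alter the drift too, so each diet needs its own mock-exchange cells.

The mouse timing rests on one laboratory's experience. I will therefore run rat pilots and choose one reading time near the peak before collecting data.

I will cycle 4 µM amiloride off and on every two minutes, checking for full washout, and take unblocked minus blocked current as ΔI. Enzyme-free solutions will contain 2 µg/ml soybean trypsin inhibitor. After two baseline cycles, trypsin enters both solutions at time zero, and cycling continues past five minutes.

If the pilots support +3 minutes, each cell yields R = ΔI(+3)/ΔI(−1). My result is each treated R minus the mean mock R for that diet. I will also report raw currents and overlay the time courses, looking for a fast rise that separates from the controls.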